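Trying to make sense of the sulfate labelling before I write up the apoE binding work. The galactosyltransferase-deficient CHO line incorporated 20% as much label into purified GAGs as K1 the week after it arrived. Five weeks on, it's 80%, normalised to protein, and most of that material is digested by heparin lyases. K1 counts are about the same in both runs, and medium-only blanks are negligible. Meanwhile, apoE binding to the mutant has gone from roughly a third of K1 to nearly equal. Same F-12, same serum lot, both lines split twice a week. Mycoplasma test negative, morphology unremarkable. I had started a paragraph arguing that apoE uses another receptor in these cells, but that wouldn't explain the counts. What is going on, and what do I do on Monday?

Most likely, GAG-producing cells have overtaken the mutant culture, through K1 contamination, reversion or a stock that was never clonal. ApoE binding returned alongside heparan sulfate, which supports HS dependence, so shelve the alternative receptor paragraph.

On Monday:

1. Stain the current culture and K1 with 10E4 for flow, including heparinase-treated controls. Two populations would indicate overgrowth, though complete takeover could give one.
2. Thaw the earliest mutant vial or request another, and stain that too, since the original 20% could reflect leakiness or an already mixed stock. If it is mixed, sort and clone negative cells, or plate at 0.5 to 1 cell per well and stain about twenty single-colony clones. Keep a positive sibling for comparison.
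3. Plan to repeat labelling and apoE binding on the same verified passage, with a heparinase control, and set aside the later data.

From now on, freeze a verified bank early, use separate medium bottles, handle the mutant first and rethaw monthly. Restain alongside binding experiments, since takeover can happen within weeks.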